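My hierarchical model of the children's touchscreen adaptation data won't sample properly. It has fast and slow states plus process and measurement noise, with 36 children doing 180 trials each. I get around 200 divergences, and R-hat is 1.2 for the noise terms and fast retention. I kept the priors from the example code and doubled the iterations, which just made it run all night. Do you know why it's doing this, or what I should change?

Most likely the model is weakly identified. With 180 noisy trials per child, fast-state changes, process noise and measurement noise can mimic one another, and the hierarchy adds funnels that cause divergences. More iterations won't fix either problem.

I'd make these changes in order:

- If you sample the trial-by-trial states, integrate them out with a Kalman filter. For a linear Gaussian model, this removes thousands of parameters.
- Use non-centred child effects, with retention and learning rates on the logit scale and noise SDs on the log scale.
- Constrain fast retention below slow retention, and fast learning above slow learning, so the states can't swap.
- Replace the example priors. On the logit scale, try normal(0.5, 1) for fast retention, normal(4, 1) for slow, and half-normal(0.5) for between-child SDs. Scale noise priors to baseline scatter, and check that simulated curves look plausible.
- Start with one process noise term, shared across children.

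Debug on eight simulated children with four chains of 500 warmup and 500 draws, and target acceptance at 0.95. In pairs plots, ridges indicate trade-offs, funnels implicate the hierarchy, and separate clusters suggest swapping. Aim for no divergences and R-hat below 1.01.

If you can't recover the simulated parameters, use one state. Without a reversal or error-clamp phase, your data may not support two.

If two states do sample cleanly and you plan to interpret the noise terms, check whether residual variance and lag-one autocovariance around the noise-free curves both rise early in learning. If so, try adding fast process variance proportional to the squared fast state, since holding it constant can inflate measurement noise, at least in adults.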